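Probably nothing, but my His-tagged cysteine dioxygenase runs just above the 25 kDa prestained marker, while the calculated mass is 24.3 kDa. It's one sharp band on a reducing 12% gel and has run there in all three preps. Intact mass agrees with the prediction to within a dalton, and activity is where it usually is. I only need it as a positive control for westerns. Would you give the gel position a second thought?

No, I wouldn't. A 24.3 kDa protein running just above the 25 kDa marker is behaving normally. SDS-PAGE estimates mass only to about 5 to 10%, His-tagged proteins often run a little slowly, and prestained markers are themselves approximate because the attached dye changes their mobility.

The intact mass is by far the better measurement, and agreement within a dalton says you made the protein you intended. With one sharp band in three preps and normal activity, there is nothing left to check.

For the westerns, start with about 5 to 10 ng per lane, or run 1, 5 and 25 ng once to find a loading that matches your samples. Purified protein can easily swamp a blot, so leave an empty lane beside it if you have room. Single-use aliquots frozen in reducing sample buffer will keep the control consistent and limit losses to the tube walls.

If your samples contain native cysteine dioxygenase, expect that band to run slightly below the control because it lacks the tag. Note the control's usual position and the ladder you used, and go ahead with it.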